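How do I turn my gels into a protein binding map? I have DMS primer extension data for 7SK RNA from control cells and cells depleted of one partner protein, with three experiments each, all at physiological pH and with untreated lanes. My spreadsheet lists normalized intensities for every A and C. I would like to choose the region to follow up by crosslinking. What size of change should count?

A 1.5-fold change averaged over at least three experiments is conventional, though it does not prove contact. But your spreadsheet may omit useful positions. Go back and quantify reproducible G and U bands above background, display them separately, and compare them too. Binding can extinguish a strong G band.

Any reactive U could be pseudouridine, which seems to respond to DMS more than ordinary uridine does. A U band appearing after depletion might therefore be an uncovered modified base, with no refolding involved. This rests on sparse evidence with mixed results elsewhere, so check before choosing your region.

For each condition, treat 30 micrograms of total RNA, unexposed to DMS, with the carbodiimide CMCT (0.17 M, urea-bicine-EDTA, pH 9, 10 minutes). Precipitate and reverse ordinary G and U adducts in 50 mM sodium carbonate plus 2 mM EDTA (pH 10.4, four hours). Both incubations are at 37 °C. Stops absent from a minus-CMCT lane indicate pseudouridine. If those stay constant while the DMS band changes, altered accessibility is the likelier explanation.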